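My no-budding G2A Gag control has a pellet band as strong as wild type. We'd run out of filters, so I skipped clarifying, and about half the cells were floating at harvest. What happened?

You most likely pelleted cells and debris. G2A Gag is made normally but stays in the cytoplasm, so with half the cells floating and no clarification, plenty would reach the pellet without budding, even through sucrose. The wild-type band is contaminated too, so this prep can't tell you about release.

To confirm, probe both pellets for calnexin, which should be nearly absent from clean VLPs.

You can repeat without filters. Spin at 300 g for 5 minutes, then 2,000 g for 10 minutes, then 10,000 g for 10 minutes, moving the supernatant to a fresh tube each time and leaving a little behind. Do this before any freezing, then pellet through 20% sucrose at about 100,000 g for 90 minutes. Run lysates alongside, and expect similar expression with a faint or absent G2A pellet band.

Fix the cell loss as well, because dying cells release Gag complexes that survive clarification. Transfect at about 70% confluence, use less DNA and reagent, change the medium gently after 6 to 16 hours, and harvest at 24 to 36 hours. If the floaters exclude trypan blue, they have simply detached, and poly-lysine coating will help.

If G2A still pellets strongly from healthy, clarified cultures, sequence the plasmid to rule out a mix-up.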